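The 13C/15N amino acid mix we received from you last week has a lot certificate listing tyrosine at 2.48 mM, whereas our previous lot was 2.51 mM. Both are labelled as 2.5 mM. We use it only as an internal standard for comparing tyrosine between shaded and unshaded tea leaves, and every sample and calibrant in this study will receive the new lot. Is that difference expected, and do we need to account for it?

Yes, that difference is expected, and you don't need to correct for it. The lots differ by about 1.2%, and both are within 1% of the label, which is ordinary lot variation.

Because every sample and calibrant receives the same amount of the new lot, its exact concentration cancels when you read the tyrosine to internal standard ratios against your calibration curve. Your concentrations depend on the unlabelled tyrosine calibrants, and the comparison between shaded and unshaded leaves is unaffected.

Record the lot number, prepare enough working solution for the whole study if practical, and go ahead as planned.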